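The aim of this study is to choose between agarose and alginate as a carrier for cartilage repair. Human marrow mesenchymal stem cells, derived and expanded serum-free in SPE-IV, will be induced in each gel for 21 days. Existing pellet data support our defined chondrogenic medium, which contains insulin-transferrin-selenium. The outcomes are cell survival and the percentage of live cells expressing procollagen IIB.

The primary analysis will compare gels receiving 5% SPE-IV throughout induction. Pellet medium alone can fail to sustain these cells in agarose, so using it could make us reject a suitable carrier. The supplement maintains viability without preventing chondrogenesis.

Because evidence is limited and does not cover alginate, each material will also have unsupplemented controls. Around day 10, we will calculate live cells divided by all cells in stained, undigested gels and report the supplement's effect per donor and material. Pellets and chondrocytes cannot serve as survival controls, since neither needs supplementation.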